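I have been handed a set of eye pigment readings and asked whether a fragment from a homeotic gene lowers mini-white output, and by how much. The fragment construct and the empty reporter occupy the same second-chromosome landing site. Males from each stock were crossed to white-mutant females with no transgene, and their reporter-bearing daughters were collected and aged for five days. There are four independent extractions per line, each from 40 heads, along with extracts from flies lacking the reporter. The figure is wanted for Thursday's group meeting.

My instinct is to divide control pigment by test pigment. Is there anything about mini-white that would make that misleading?

The trouble I remember arises when one copy is compared with two. At some landing sites, the reporter alone gives far more than double the pigment in homozygotes, so an apparently ordinary doubling can hide pairing-sensitive silencing. For that question, I would divide the test line's heterozygote/homozygote ratio by the empty reporter's ratio.

But the mothers in these crosses had no transgene. Every daughter measured has a single reporter copy, with no partner copy on the homolog. Nothing in my comparison assumes what a second copy would do, and the shared landing site takes care of position. The plain ratio is right, so I will proceed as follows.

1. I will confirm from the records that both sets were reared and extracted alike. Age, sex and head number already match.
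2. I will subtract the mean reading of the reporter-free extracts from each sample and check that the test values sit clearly above background. If they do not, I will report a lower bound on repression, because a tiny denominator makes the ratio unstable.
3. I will average the four extractions for each line, treating each extraction as one replicate.
4. I will calculate the repression index as mean control pigment divided by mean test pigment. Above 1 means repression, and below 1 means activation.
5. I will calculate a confidence interval that includes the variation in both lines, and plot the individual readings beside it.

The legend will say that this is the fragment's effect on adult eye pigment in heterozygotes at this site. That answers the question I was given, and I need no more crosses before Thursday.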